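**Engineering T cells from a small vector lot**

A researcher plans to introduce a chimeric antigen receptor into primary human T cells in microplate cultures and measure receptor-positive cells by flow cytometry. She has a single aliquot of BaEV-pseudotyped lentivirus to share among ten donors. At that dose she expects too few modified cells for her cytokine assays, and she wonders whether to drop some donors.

She can stretch the aliquot by making the medium more viscous. Methylcellulose at 3 centipoise improves T-cell transduction with either BaEV or VSV-G. In expanded NK cells, the BaEV gain is about five- to eightfold with no detectable toxicity, exceeding that from fivefold more vector or most commercial enhancers, although their VSV-G maximum does not rise.

Look up the percentage of 56 kDa methylcellulose that gives 3 centipoise. Add a 3% stock at final volume × that percentage / 3, transduce for 24 hours, and wash. Set the remaining donors' doses from the first donor's day-nine yield.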